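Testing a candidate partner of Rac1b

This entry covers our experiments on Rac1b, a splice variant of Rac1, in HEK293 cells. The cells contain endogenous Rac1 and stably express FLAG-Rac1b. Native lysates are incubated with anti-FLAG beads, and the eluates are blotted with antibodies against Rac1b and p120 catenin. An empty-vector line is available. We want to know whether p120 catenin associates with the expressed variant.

Partners can be misassigned when an antibody against one isoform also captures its sister in native lysate. That risk calls for probing the sister and repeating the pulldown in knockout cells. Here the beads recognise FLAG, which endogenous Rac1 lacks, and the Rac1b antibody serves only for detection. Follow the standard procedure.

1. Lyse tagged and empty-vector cells in the same cold, mild buffer, to preserve complexes equally.
2. Save some of each input, to confirm that both contain similar amounts of p120 catenin.
3. Incubate equal amounts of protein with equal volumes of anti-FLAG beads and wash identically, so that the empty-vector sample measures background binding.
4. Blot inputs and eluates for Rac1b and p120 catenin, to verify capture and assess partner recovery.
5. Repeat with independent lysates, to establish reproducibility.

If p120 catenin is consistently enriched over the empty-vector control, report that it associates with FLAG-Rac1b. This answers the question posed, although it does not show that the two proteins touch directly.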